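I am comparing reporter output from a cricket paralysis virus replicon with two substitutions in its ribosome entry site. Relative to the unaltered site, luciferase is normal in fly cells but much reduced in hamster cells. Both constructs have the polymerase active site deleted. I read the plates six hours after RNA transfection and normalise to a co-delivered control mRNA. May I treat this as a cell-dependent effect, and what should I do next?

Yes, you may. Wildtype sequence can overtake a mutant and fake tolerance when the RNA copies itself, allowing errors and selection. With the polymerase disabled in both constructs, your light comes from the transcripts you delivered, so resequencing them from cells is unnecessary.

Carry on with a standard translation comparison. Repeat with independent, intact RNA preparations at doses within the linear range, and calculate the normalised mutant-to-parent ratio for each line. Measure transcript levels by RT-qPCR to exclude unequal decay. If the gap remains, report a cell-dependent translation defect.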